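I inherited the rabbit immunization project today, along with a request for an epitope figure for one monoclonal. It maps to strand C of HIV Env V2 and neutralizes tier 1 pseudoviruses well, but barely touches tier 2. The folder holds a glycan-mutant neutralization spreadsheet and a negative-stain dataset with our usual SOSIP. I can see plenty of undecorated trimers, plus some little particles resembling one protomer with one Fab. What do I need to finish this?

I could write that the Fab breaks trimers, but it might simply bind protomers that were already loose. Its tier 1 preference suggests that it needs occluded-open Env, still assembled but with the protomers turned outward. Repeating the same grids would leave its site hidden.

My first job is to look up N156 in that spreadsheet. Better neutralization without this apex-stabilizing glycan is my cue to remove it from the antigen, which could take complexes from invisible to obvious. I will also reconstruct the small particles and see whether the Fab clashes only with a closed trimer model.

If so, I'll order N156Q with N160 and all our stabilizing changes retained. I can't assume our PGT145 column will work, since some N156 mutants lose that binding and give more non-native particles. I'll test binding first, with 2G12 as a fallback if this Env binds it. After size exclusion, I want to see intact trimers by EM before any Fab goes in.

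The precedent is slim and comes from macaques, so I'll image the parent with Fab too, and keep another strain in reserve.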